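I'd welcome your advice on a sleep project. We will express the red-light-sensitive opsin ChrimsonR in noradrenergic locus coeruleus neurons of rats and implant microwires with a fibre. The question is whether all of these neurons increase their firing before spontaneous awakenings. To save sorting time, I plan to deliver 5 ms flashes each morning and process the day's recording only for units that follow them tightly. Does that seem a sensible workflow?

I would change the rule for discarding units, especially as your question concerns all the neurons. With ChR2 in rat locus coeruleus, in slices and under anaesthesia, some cells respond slowly and fail brief-flash tests. Assume your screen could miss cells too, but regard long-pulse tagging as untested for ChrimsonR and for awake rats.

Add 1 s pulses to the morning session, at a wavelength and power suited to your opsin, and keep every unit that fires above its baseline. Follow with 5–100 ms pulses and log the duration each needs. Tight locking counts as good evidence of tagging. A slow increase makes a unit a candidate, because network input or heating could produce it too. At the end, stain for dopamine β-hydroxylase to confirm where the opsin is expressed.

Results are mixed across labs, so check slices from your own rats. You are looking for long pulses to excite labelled cells only. If unlabelled cells join in, drop any claim that the slow units express the opsin.

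Process the sleep recordings for both groups, and plot firing before awakening separately for tagged units and candidates.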